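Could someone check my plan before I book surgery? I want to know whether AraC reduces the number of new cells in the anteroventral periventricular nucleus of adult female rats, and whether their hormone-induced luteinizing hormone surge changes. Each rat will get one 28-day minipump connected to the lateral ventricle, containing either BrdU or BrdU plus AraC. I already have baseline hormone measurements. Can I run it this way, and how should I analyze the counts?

Yes, you can. A shared pump causes trouble when the target's progenitors divide far from the ventricles. Both drugs appear to miss lateral regions such as the medial amygdala, where you would need systemic BrdU and a separate check that AraC works locally. Your nucleus borders the third ventricle, and co-infusion works there, so go ahead as planned.

1. Prepare 4.5 µg/µL BrdU in artificial cerebrospinal fluid for the controls. For the treated rats, prepare the same solution with 33 µg/µL AraC included.

2. Assign rats to groups at random. Fill and prime the pumps according to the manufacturer's instructions, then implant them with the cannula in the lateral ventricle.

3. Infuse at 0.11 µL/h for 28 days. This supplies about 12 µg of BrdU daily, plus about 87 µg of AraC in the treated group. Monitor weight and general health throughout.

4. Induce the surge and collect blood on the same schedule in both groups.

5. When you collect the brains, confirm cannula placement and check that the tubing stayed connected. Stain matched sections for BrdU, and count within the same anatomical boundaries while blind to treatment.

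6. Obtain one value per rat, then calculate knockdown as 1 − (mean AraC count ÷ mean control count). Expect a substantial but incomplete reduction in adults, and report your estimate with its uncertainty.

7. Compare the surge between groups, and present that result alongside the knockdown.

Take care with the wording of your conclusion. AraC in the ventricles affects several periventricular regions together. Your counts can show that it reduced new cells in your nucleus, but an altered surge cannot be assigned to that nucleus alone.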